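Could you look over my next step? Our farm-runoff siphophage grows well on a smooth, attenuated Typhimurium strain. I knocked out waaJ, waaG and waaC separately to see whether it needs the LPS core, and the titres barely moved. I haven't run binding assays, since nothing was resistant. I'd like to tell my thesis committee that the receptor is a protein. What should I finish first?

First make ΔwaaB, which removes the core's branch galactose while keeping O-antigen. Your knockouts all lost O-antigen, possibly uncovering a protein route, so they could plaque even if wild-type infection requires a core sugar.

Confirm a wild-type ladder by silver staining, then compare titres. Measure adsorption on every strain, sensitive ones included, as 1 − (supernatant titre / cell-free control titre).

If ΔwaaB is resistant and complementation restores infection, the normal route needs that galactose. If it stays sensitive, you have excluded a need for that sugar only.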